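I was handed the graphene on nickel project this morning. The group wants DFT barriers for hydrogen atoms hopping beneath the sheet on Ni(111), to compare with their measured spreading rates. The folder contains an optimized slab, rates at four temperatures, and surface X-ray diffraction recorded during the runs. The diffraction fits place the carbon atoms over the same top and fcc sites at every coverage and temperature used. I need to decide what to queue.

My first question is whether I know where the sheet sits while hydrogen moves. When a loosely held cover has an unknown alignment, an optimizer can slide it into positions the real sheet never takes, changing the barriers substantially. That would call for two pathways, one fully free and one fixed in x and y, each with its own kinetics.

Here the diffraction answers the question. It was collected during the process and spans the conditions I am modeling. A second series would bracket an uncertainty that the measurement has already removed.

I will therefore build one series in the measured alignment. I will relax the hydrogen, graphene and upper nickel layers, letting the sheet rise as needed, and confirm in my usual geometry check that the structures match the diffraction. Next I will run nudged elastic bands between neighboring hydrogen sites at the experimental coverages, add vibrational corrections, and calculate hopping constants from k = (k_BT/h) exp(−ΔG‡/k_BT). One diffusion model will give me spreading rates to set beside the four measurements.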